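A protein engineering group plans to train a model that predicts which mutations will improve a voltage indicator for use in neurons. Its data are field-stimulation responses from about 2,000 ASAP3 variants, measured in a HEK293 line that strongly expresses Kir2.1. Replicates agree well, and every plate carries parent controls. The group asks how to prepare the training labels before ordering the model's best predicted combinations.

**1. Most people would first divide each response by the parent's and train on that ratio. What would the model learn?**

It would learn a mixture of voltage sensitivity and resistance to Kir2.1. The channel can remove around half of ASAP3's response, more at high expression, and displaces its curve toward positive voltages. A single substitution can greatly alter that penalty, so the parent is no common yardstick. The bias is reproducible and will survive both replication and cross-validation, although resistance may be worthless in the target neurons.

**2. Which measurements reveal whether the labels are affected?**

Select the parent and several high, middle and low scorers. Clamp each from −120 to +80 mV in the presence and absence of the channel, setting fluorescence at −120 mV to one. For every cell, estimate amplitude A, midpoint Vh and slope factor k from F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)), treating near-flat fits as unreliable.

Work out ΔF = F(−120) − F(+80), followed by loss = 1 − ΔF(with channel)/ΔF(alone). Unequal losses or reordered variants mean the labels are biased. Also look for ΔF scattering and declining as current density at −120 mV grows. Suppression that persists with nonconducting Kir2.1-V302M excludes clamp error. Normal membrane targeting offers no reassurance.

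**3. What should the group train on?**

It should remeasure the library, including low scorers, with a less interfering channel. Testing only the predicted winners would miss useful mutations that the model had learned to avoid. Kir2.2 is a sensible starting point, provided its DNA dose gives a suitable measured resting potential and the clamp panel shows small losses, small shifts and stable ranks.

If the line cannot change, the group can try an A79W background, verifying its voltage curve and speed because protection may not transfer from rEstus-type sensors. Any calibration must then use the same Kir2.1 expression as the assay.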